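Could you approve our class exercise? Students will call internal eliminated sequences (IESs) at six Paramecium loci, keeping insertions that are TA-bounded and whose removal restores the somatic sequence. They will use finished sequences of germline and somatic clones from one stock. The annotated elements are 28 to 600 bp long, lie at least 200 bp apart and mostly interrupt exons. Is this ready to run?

An all-or-nothing filter always makes me ask whether some true cases lack the property it demands, since those would vanish together. Yours demands that each alignment gap be one element. That fails when two IESs are separated by just a few retained bases. The aligner cannot anchor between them and reports one insertion, which the filter generally rejects. This is why rejects from a whole genome need testing as tandem pairs.

Your elements, however, have at least 200 retained bases between them, which is ample for anchoring. Each will produce its own gap, exactly the case the filter handles well. Run the exercise as written.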